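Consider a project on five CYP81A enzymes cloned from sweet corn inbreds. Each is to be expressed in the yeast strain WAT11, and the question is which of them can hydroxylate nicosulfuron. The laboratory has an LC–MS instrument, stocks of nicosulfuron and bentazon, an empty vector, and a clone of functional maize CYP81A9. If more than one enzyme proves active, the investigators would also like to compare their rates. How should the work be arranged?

Most people would first add the herbicide to induced cultures and analyze the medium, perhaps using bentazon to confirm that the system works. This can discard the right enzyme. WAT11 cultures expressing CYP81A9 or CYP81A16 can oxidize bentazon yet yield no detectable nicosulfuron product in the medium, although their microsomes carry out the reaction. The herbicide may enter cells poorly, but breakdown in the medium and retention of product are also possible.

For nicosulfuron, therefore, begin by preparing microsomes from the candidates and from the CYP81A9 and empty-vector strains. Each 100 µL reaction contains 250 µg of microsomal protein and 200 µM herbicide in 50 mM Tris-HCl, pH 7.5. Start it by adding NADPH to 1 mM, and keep parallel reactions without the cofactor. After 20 minutes at 28 °C, extendable to 120 minutes, add one volume of acetonitrile:hydrochloric acid (99:1). Analyze 5 µL by positive-mode LC–MS, where hydroxylation shifts nicosulfuron from m/z 411 to 427.

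Read the controls first. The assay is validated when CYP81A9 gives clear product and neither negative control does. Without that validation, a blank candidate needs a second test even if its expression is confirmed, because microsomes can also miss activity. Feed 25 µM herbicide to 1 mL of induced culture for 24 hours at 30 °C, and compare the supernatant with that of the empty-vector strain. If both formats are blank, examine substrate stability and cell extracts before reporting no activity detected under those conditions.

Specific activities must come from microsomes. Where an active preparation shows no carbon monoxide peak at 450 nm, quantify a unique tryptic peptide against an isotope-labeled standard before comparing rates. That figure includes inactive protein.

When the microsomal controls behave properly, count the candidates that form product as nicosulfuron hydroxylases and report the rest as below the detection limit.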